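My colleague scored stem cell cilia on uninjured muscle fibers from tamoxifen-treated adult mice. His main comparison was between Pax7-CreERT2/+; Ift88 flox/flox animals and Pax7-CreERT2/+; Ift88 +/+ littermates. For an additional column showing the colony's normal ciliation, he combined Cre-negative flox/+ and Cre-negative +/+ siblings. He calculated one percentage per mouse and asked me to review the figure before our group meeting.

Mixed groups like this arise because flox/+ parents produce several genotypes in each litter. Combining them causes trouble when Cre has removed one Ift88 allele from adult muscle stem cells, since that can reduce ciliation and regeneration and so shrink the apparent knockout effect. His flox/+ mice have no Cre, however, and both copies remain functional. They can share a column with the Cre-negative +/+ mice. His main comparison already accounts for Cre effects, so I told him to present the figure as drawn.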